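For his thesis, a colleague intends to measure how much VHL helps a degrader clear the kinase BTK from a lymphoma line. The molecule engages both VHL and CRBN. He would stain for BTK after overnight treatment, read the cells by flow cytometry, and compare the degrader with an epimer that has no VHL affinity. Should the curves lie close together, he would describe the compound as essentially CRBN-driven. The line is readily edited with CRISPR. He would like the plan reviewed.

The customary comparison treats the epimer as the same drug minus VHL binding, and its weakness is that the epimer can also work better through CRBN. A gain on one route then covers the loss of the other. In HEK293 cells, disabling the VHL arm of the dual-ligase degrader AB3067 in this way actually improves its potency against BRD4, whereas removing VHL from the cells worsens the original compound's potency by tens of times. Only a direct test will show whether the BTK pair is similarly mismatched. If it is, close curves would lead him to the wrong thesis claim.

I would revise the plan as follows.

1. Make VHL-knockout and CRBN-knockout versions of the lymphoma line, and keep matched wild-type cells. This is the most important change, because it lets one molecule be tested with and without each ligase.
2. Expose all three to the original degrader at threefold intervals from 5 pM up to 3 µM. Fix and stain samples at several times through 24 hours, since a single overnight reading gives no rate.
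3. Normalize BTK to vehicle-treated cells of the same line. Find the half-maximal degradation concentration and the maximal rate, and express each knockout value as a multiple of the wild-type value.
4. Where possible, reintroduce the ligase and see that degradation recovers. Edited clones can differ for unrelated reasons.
5. Titrate the epimer next to the original in both wild-type and VHL-knockout cells. The knockout leaves both with CRBN alone. Superimposed curves there would justify his wild-type comparison, and separated curves would rule it out.
6. If they separate and he wants to pursue the reason, compare CRBN binding by the two compounds in living cells and in lysate.

I would approve the revised plan, with the original degrader's loss of potency and speed in VHL knockouts as the figure for the thesis.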